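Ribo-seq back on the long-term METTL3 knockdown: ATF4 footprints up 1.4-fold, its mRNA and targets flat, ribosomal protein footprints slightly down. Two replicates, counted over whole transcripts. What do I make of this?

This could be a mild, chronic integrated stress response, although a 1.4-fold change from two replicates could also be noise. Flat targets don't settle it, because adaptation can dampen transcriptional output while ATF4 translation stays slightly raised. Whole-transcript counting also mixes the coding sequence with the uORFs, which are well occupied even in unstressed cells.

The quickest check is to recount the existing data. I'll assign P-sites and count the uORFs and coding sequence separately, excluding the stretch where the inhibitory uORF overlaps it. Real induction should raise coding footprints relative to mRNA in both replicates, whether or not uORF footprints also rise. For other genes, I'll count coding sequences without the first 15 and last 5 codons, then test translation efficiency with a condition-by-assay interaction in DESeq2.

The ribosomal protein dip could reflect slower growth or lower mTORC1 activity, including from unequal confluence or feeding at harvest. I'll plot TOP mRNAs as a group against expression-matched genes. Lower footprints with steady mRNA would point to mTORC1, whereas both falling would fit slower growth. These measurements are relative, so a global drop in translation would be invisible.

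At the bench, I'll first confirm that METTL3 and m6A are still down, since long cultures select for escapers. Then I'll blot for ATF4, phospho-eIF2α, phospho-S6K and phospho-4E-BP1, with thapsigargin and Torin 1 controls, and run a ten-minute puromycin pulse.

Blots can miss weak activation, and thapsigargin only shows that they detect a large response. So if the footprint gain survives, I'll measure an ATF4 uORF reporter by flow cytometry on four separate days, normalised to GFP from a separate copy of the same promoter. I'll check each colour, since falling GFP alone raises the ratio. An increase over control cells that reverses with both ISRIB (500 nM for 24 hours as a starting point) and knockdown-resistant METTL3 would implicate the stress response. A direct m6A effect on reinitiation is also possible, but these data can't establish it.

I'll only sequence again if something holds up, using three or four replicates, matched density, spike-ins and 24 to 48 hours of STM2457 to separate early effects from adaptation.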